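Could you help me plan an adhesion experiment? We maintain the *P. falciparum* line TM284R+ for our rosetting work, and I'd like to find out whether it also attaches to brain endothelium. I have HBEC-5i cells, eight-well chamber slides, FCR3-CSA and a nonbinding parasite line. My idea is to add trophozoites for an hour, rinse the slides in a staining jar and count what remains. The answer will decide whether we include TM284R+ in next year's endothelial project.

Add an arm that starts with rings and runs overnight, because your plan could make a binder look negative. Another rosetting line, IT/R29, sits near background in the short assay but binds about eightfold more with the overnight protocol. For TM284R+ the benefit is only anecdotal, and outcomes vary from lab to lab, so test both starts together.

1. Grow your monolayers to more than 70% confluence, using separate slides for the two arms.
2. Suspend unpurified rings at 5% parasitemia and 1% hematocrit in HBEC-5i medium, which is supplemented DMEM-F12 with 10% fetal bovine serum. Add 500 µl per well and leave overnight at 37°C in 5% CO₂.
3. Next day, give the other slide mature trophozoites for one hour, at the same density and in the same medium. Agitate neither slide, and include both control lines in each arm.
4. Wash both by gravity. Take off the chambers and lay each slide face down on tube lids in a 90-mm dish holding 10 ml of warm, bicarbonate-free RPMI at pH 7.2. Wait 30 minutes. Informal experience suggests that this keeps cells that a jar would knock off.
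5. Fix, stain and count ten fields per well. Be prepared for sparse, patchy binding, and confirm that the nonbinding line has cleared.

I wouldn't try removing the rosettes as a shortcut. It hasn't been examined systematically, but magnetically purified IT/R29 cells seem to stick to one another, and mechanically broken rosettes seem to come back.

If neither arm binds while FCR3-CSA does, look for losses during washing before changing the endothelium or dropping the line, since such a strong binder can survive a wash that strips weaker ones. If both bind similarly above background, keep the one-hour version under these conditions. If rings clearly win, take TM284R+ into the project with overnight coculture.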